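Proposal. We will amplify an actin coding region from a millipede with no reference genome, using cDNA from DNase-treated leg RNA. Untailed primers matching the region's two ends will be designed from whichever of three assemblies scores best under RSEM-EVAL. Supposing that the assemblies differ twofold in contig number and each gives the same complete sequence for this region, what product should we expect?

Review. Introns from genomic DNA might be feared to lengthen the product, but the DNase treatment addresses that.

A winner is being named under a single test, and such rankings may shift when the test changes. The simulation model that does best on one protein, for instance, may lose on another. Similarly, RSEM-EVAL's taste for completeness lets duplication and misassembly pass, and TransRate can nearly reverse its order. Results vary by lab, so anyone choosing a whole transcriptome should check both, plus full-length recovery and redundancy.

For that to matter here, a different winner would have to supply a different target sequence. All three supply the same one, so every possible ranking gives the same primers and prediction. Proceed with the RSEM-EVAL choice, and expect a product the length of the shared coding region.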